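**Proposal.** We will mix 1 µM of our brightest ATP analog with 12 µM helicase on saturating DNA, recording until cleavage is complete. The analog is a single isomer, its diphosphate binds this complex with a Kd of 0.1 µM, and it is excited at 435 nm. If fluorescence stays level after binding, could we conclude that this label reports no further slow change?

**Review.** A level signal drawn from several species always makes me ask whether a gain and a loss have balanced. In these experiments, diphosphate can leave the enzyme and dim just as a conformational change brightens what remains.

That requires an appreciable share of the product to end up free. Here the bound fraction is 12/(12 + 0.1), or about 99%, and rebinding will maintain it even if individual molecules dissociate quickly. The diphosphate Kd is already far below the enzyme concentration, so release cannot conceal a meaningful rise. Your conclusion about the label would stand as worded. Run the experiment with the analog you have chosen.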